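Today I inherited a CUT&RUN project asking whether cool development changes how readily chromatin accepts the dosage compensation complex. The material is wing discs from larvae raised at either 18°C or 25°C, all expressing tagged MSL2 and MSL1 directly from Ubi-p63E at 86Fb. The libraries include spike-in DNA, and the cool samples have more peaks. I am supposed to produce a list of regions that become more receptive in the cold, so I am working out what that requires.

Normally I would scale to the spike-in, test for differential binding and attribute the gains to chromatin, but that assumes an unchanged supply of protein. Spike-in DNA cannot correct for how much MSL2 a nucleus contains. With this promoter and site, both MSL proteins can be higher at 18°C, even though GAL4/UAS tends the other way. Extra peaks might simply reflect extra complex.

I cannot borrow a correction factor, as the evidence is confined to one genotype and the size is unknown. I will request discs of the profiled sex and stage from independent rearings, then blot both proteins alongside wild-type males and a twofold dilution ladder. My statistic will be log R, where R is the cool sample's signal over its loading control, divided by the warm sample's equivalent.

If its confidence interval sits above zero, temperature and dose are confounded. I would then vary copy number at 25°C to see whether added protein reproduces the peaks, and profile endogenous MSL2 in males at both temperatures. If R stays near one, I can proceed with the differential analysis.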